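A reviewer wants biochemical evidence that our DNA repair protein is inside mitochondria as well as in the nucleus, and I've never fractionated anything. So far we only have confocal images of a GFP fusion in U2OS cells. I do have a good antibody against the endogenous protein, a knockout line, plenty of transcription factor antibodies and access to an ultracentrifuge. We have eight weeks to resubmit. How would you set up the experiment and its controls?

I'd do a proteinase K protection assay on isolated mitochondria, blotting the endogenous protein, since cofractionation alone won't show that it's inside.

Dounce five to ten 15 cm dishes in cold 250 mM sucrose, 10 mM HEPES pH 7.4 and 1 mM EGTA. Clear twice at 800 × g, pellet at 10,000 × g for 10 minutes and wash. Blot whole-cell, nuclear, cytosolic and mitochondrial samples, with the knockout alongside to identify your band, which may be smaller after import.

Nuclear carryover is your main risk, so probe histone H3 and lamin B1, plus tubulin for cytosol. H3 should be strong in the nuclear lane and barely detectable or absent in the mitochondrial one. Avoid transcription factors as purity markers, since several, including c-Jun, Jun-D, p53, STAT3 and CREB, also reside in mitochondria in some cells and can make a clean prep look contaminated.

Split fresh mitochondria, without protease inhibitors, into 50 µg portions:

- Leave one untreated as the reference.
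- Add protease alone, which should remove TOM20.
- Add protease after hypotonic swelling, which should also remove TIM23.
- Add protease with 1% Triton X-100, which should also digest matrix TFAM.

Start with 50 µg/mL for 20 minutes on ice and stop with 2 mM PMSF. A matrix protein will track TFAM.

Allow two weeks for practice and protease titration, then four for three replicates, and start expanding cells now. If nuclear markers persist, purify on a 1.0/1.5 M sucrose step gradient in your ultracentrifuge.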